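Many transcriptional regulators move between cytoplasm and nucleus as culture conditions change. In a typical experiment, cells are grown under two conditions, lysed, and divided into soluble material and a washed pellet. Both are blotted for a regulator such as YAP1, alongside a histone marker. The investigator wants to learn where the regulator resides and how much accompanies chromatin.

These questions need different preparations. Ordinary fractionation, checked by immunofluorescence, generally tracks localization. Indirectly bound proteins can nevertheless escape during washing, even as histones remain. When visibly nuclear YAP1 appears soluble, or chromatin must endure harsh washes, first stabilize the complexes in intact cells.

Rinsed cells receive fresh 1 mM dithiobis(succinimidyl propionate), or DSP, in PBS for 30 minutes at room temperature, followed by about 30 mM Tris pH 8.0 for 15 minutes. After rinsing, they are lysed in reductant-free detergent buffer containing 6 M guanidine hydrochloride, protease inhibitors and RNase. Most background protein, including actin, dissolves, while crosslinked YAP1 sediments with chromatin during 10 cold minutes at 15,000 × g. Five PBS rinses remove the guanidine. Sonication in LDS buffer with DTT, then 10 minutes at 70°C, cleaves the links for blotting.

Insolubility alone does not establish binding, and nuclease release provides a more specific test. Because support is largely qualitative and washout varies unexplainedly among laboratories, verify each system with an uncrosslinked control and matched imaging.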